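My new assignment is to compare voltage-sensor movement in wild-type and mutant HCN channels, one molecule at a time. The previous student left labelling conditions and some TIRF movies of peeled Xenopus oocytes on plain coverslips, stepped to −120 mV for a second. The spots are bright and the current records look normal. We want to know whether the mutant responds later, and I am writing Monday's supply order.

The essential purchase is polyethylenimine, molecular weight around 750,000. I would ordinarily dismiss anything so positively charged as an adhesive, yet it cushions the oocyte on a hydrated film that passes current and still permits TIRF. Plain glass chokes current to the imaged patch, adding a delay that could hide the mutant's. An albumin block would barely widen that gap. Clean coverslips will get half an hour in roughly 8.6 mg/mL polymer in saline, followed by generous saline washes. A fast voltage dye will tell me whether the remaining delay matters.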